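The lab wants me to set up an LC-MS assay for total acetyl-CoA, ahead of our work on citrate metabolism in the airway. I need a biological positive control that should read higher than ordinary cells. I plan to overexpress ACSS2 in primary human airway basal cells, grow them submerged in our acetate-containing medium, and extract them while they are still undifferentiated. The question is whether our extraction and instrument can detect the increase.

ACSS2 in airway cells makes me pause, because it is a poor way to rescue SLC25A1 knockdown. There, overexpression plus acetate reduces ciliated differentiation further, and the higher acetyl-CoA is misleading. For that job I would use SLC13A5 with citrate and expect partial recovery.

But these cells will be extracted before they differentiate, and total acetyl-CoA is the only outcome I want. ACSS2 does raise it in basal cells. Whatever accounts for the failed rescue has no bearing on this control, so my steps are the ordinary ones.

1. I'll split one donor's cells between ACSS2 and empty vector at equal viral load, with several replicate wells for each and spare wells for counting and protein.

2. I'll keep both groups in the same medium and harvest at similar density. With 1.8 mM acetate already present, another 2 mM gives no further rise, so I'll look up our formulation before bothering with a supplement.

3. I'll confirm ACSS2 overexpression by immunoblot and count cells in the spare wells.

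4. I'll remove the medium, rinse quickly, and quench with cold extraction solution containing isotope-labeled acetyl-CoA as an internal standard. Acetyl-CoA degrades readily, so the extracts will stay cold and be clarified promptly.

5. I'll prepare a calibration series with the same amount of internal standard, along with extraction blanks, and inject the samples in randomized order.

6. I'll convert each ratio of analyte to internal standard into an amount using the calibration curve, check that it lies within the calibrated range, and divide by cell number.

7. I'll compare the ACSS2 wells with the empty-vector wells. An increase clearly larger than the replicate scatter will show that the assay detects a biological change. If it is absent despite good expression, I'll troubleshoot extraction and detection first.

ACSS2 overexpression suits this purpose, and I'll use it as the positive control.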